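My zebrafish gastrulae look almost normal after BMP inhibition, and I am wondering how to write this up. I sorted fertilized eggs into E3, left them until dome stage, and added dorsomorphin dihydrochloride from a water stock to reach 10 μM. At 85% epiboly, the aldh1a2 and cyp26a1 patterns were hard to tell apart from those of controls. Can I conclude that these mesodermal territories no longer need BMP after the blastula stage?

Not yet, because your embryos were still in their chorions, which reportedly blunts this treatment considerably. Repeat at 10 μM with chorions removed before trying more drug. At roughly 3 hours, put treatment and control embryos in 0.5 mg/mL pronase until the first chorions give way. Wash three times with E3, keep them submerged in thinly agarose-coated dishes, and dose at dome. Expect moderate dorsalization, with broader aldh1a2 and no ventral cyp26a1. This advice rests on one group's unquantified experience, so run intact clutchmates alongside, with drug and with water.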